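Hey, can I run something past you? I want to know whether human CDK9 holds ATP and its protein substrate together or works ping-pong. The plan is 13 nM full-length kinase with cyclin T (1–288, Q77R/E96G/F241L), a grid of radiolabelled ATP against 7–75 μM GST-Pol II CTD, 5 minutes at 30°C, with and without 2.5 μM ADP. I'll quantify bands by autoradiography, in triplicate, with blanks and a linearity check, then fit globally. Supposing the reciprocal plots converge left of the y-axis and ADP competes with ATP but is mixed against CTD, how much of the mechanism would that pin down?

In a ping-pong mechanism, ATP phosphorylates the enzyme and ADP leaves before the protein binds. Changing the CTD concentration then changes the apparent Vmax and Km for ATP by the same factor, so the reciprocal plots are parallel. If both substrates must be bound together, the slopes change too and the lines intersect. Product inhibition gives a second test, because a product competes with the substrate that binds the same enzyme form. In ping-pong, ADP binds the phosphoenzyme, so it should be competitive against CTD and mixed against ATP.

Your supposed results go against ping-pong on both counts. They would establish a sequential mechanism, with CDK9 holding ATP and CTD in a ternary complex. Convergence to the left of the y-axis, seen with each substrate varied, also argues against rapid-equilibrium ordered binding, where one set of lines meets on the axis.

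What remains open is the binding order. Your ADP pattern fits a steady-state ordered mechanism with ATP on first and ADP off last, but it also fits random binding in which ADP and CTD can occupy the enzyme together. To separate those, you could use a non-phosphorylatable CTD analogue that competes with the substrate. It should be uncompetitive against ATP if ATP must bind first, and mixed if binding is random.

For the question you set out to ask, though, the experiment is enough: CDK9 would be working through a ternary complex.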